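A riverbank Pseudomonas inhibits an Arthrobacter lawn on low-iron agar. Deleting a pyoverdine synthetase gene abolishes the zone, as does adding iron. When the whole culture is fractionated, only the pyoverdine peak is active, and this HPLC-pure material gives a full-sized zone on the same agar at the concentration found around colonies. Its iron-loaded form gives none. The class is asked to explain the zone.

Conclude that pyoverdine is the inhibitor and most likely acts by withholding iron.

Such a conclusion is unsafe when it rests only on a deletion and an iron supplement, because both can also remove another antimicrobial that depends on the pyoverdine pathway. Here, however, the activity purifies with pyoverdine, and the pure compound accounts for the whole zone at the concentration that colonies supply. No inhibition is left for a second product to explain. Report the straightforward reading for this strain and indicator, citing the inactive iron-loaded form as support for sequestration.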